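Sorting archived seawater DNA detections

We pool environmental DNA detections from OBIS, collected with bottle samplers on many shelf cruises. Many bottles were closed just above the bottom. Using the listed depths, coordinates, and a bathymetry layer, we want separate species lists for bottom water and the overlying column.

1. Flag detections deeper than their pixel by more than the reported depth accuracy, and withhold them without deleting them. One slight mismatch condemns a whole bottle. Outright deletion may lose around half, largely from shelf stations, leaving few bottom-water detections.
2. Run an independent contour check, excluding depths beyond 500 m at positions on its shallow side. Report it separately, since it usually rejects under 1% and would make the overall agreement look deceptively good.
3. Pilot both checks on randomly chosen records, as these losses are not seen everywhere.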